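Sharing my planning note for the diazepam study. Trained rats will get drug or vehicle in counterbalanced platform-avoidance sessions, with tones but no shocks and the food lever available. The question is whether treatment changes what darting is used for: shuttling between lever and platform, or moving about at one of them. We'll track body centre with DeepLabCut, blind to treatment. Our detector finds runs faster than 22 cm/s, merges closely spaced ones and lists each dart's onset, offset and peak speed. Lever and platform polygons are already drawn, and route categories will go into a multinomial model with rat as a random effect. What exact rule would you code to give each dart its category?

The obvious rule assigns each dart by the polygons containing the body centre at onset and offset. That works if those times mark departure and arrival. Here they mark crossings of 22 cm/s, however, and a rat must accelerate after leaving and brake before arriving. A real shuttle could therefore begin and end on open floor, or have its only fast portion inside one polygon.

Tracking jitter should be small beside that displacement, and merging nearby runs repairs interruptions without restoring the slow ends. Blinding and counterbalancing cannot help either. If diazepam lowers speed, less of an identical journey will exceed threshold, producing an apparent change of route. Larger polygons would recover some endpoints but blur local movement. This seems a substantial risk, so the category should come from the whole movement containing the dart.

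On the smoothed track, search backward from onset and forward from offset to the nearest pause, defined as speed below 5 cm/s for at least 0.3 seconds. Take the median position in the adjacent 0.3 seconds of each pause as origin and destination. List the zones visited from origin through destination. If both lever and platform appear, code shuttle. Otherwise, code lever-local if both endpoints lie in the lever polygon, platform-local if both lie in the platform polygon, and other for everything remaining, including lost tracking or no pause within three seconds. Darts sharing one movement inherit its category and enter the model once.

Those cutoffs are starting values. Check them against a small set of blinded videos from both treatments, confirming that the lever polygon contains a pressing rat's body centre, then freeze the rule and classify from pause to pause.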